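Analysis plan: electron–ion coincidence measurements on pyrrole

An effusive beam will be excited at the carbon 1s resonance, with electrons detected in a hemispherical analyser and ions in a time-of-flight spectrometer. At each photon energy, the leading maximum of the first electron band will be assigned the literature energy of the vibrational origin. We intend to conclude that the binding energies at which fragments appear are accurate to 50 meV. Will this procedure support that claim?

It will not as drafted. Pyrrole's first-band origin dominates direct photoionisation but can become unidentifiable on this resonance, so the leading maximum may be vibrationally excited. We will therefore add spectra several eV below resonance, at identical settings, and superimpose all spectra in binding energy using calibrated photon energies, without peak alignment. Wherever the origin remains identifiable, it will be retained. Elsewhere, our first candidate will be the 9.2 eV peak of the much less altered second band. We will adopt it only if it remains measurable and its movement and reference precision together fit within 50 meV.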